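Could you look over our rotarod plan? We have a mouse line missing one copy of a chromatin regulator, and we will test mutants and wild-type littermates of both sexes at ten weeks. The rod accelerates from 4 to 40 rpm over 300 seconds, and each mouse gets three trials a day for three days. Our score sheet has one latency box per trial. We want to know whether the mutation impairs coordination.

Record three things in every trial: when the mouse first clings through a full revolution, how many such passive rotations it makes, and when it falls. Keep timing until the fall or 300 seconds, and flag trials that reach the limit or have no rotation.

Genotypes can keep pace equally well yet differ in holding on afterward. Stopping at the first rotation would erase that phenotype, while timing only falls would make it look like clumsiness.

Walking time runs to the first rotation, or to the trial's end if there is none. Remaining time is total minus walking time. Analyze all three times and the rotation count by genotype and sex, with trials as repeated measures. The mean walking and remaining differences sum to the total difference, so you can see where it arises.

Shorter walking fits impaired coordination. Similar walking with fewer rotations and earlier falls suggests less ability or motivation to hold on. Call walking unaffected only if its confidence interval excludes a meaningful deficit, and check weight and grip strength before claiming weakness.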